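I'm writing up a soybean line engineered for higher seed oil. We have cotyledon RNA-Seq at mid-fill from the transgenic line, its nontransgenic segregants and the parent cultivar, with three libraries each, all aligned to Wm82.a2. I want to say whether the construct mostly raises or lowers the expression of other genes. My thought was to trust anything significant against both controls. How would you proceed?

Agreement between controls won't protect you from something peculiar to the transgenic libraries, since both comparisons use them. Their rRNA content is one such thing. Dozens of ribosomal DNA stretches have ordinary gene identifiers in Wm82.a2, so less rRNA in the transgenics could look like widespread repression twice over, even with strict filters.

First, and most importantly, label those models by similarity to nuclear and organellar rRNA. Try 90% identity over 100 bases and look at near misses.

Second, obtain f, the share of each library's reads that match rRNA. With normalization to mRNA, the labeled models should all change by about the ratio of f/(1−f) between genotypes.

Third, take them out, renormalize and repeat both comparisons, keeping ribosomal protein genes as a distinct class.

Finally, show higher and lower totals before and after removal, and discuss only the imbalance that persists. One direction may lose a quarter to a third of its entries, though this is poorly established and your table is the real check. If f differs, assay unselected RNA before blaming either extraction or the construct.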